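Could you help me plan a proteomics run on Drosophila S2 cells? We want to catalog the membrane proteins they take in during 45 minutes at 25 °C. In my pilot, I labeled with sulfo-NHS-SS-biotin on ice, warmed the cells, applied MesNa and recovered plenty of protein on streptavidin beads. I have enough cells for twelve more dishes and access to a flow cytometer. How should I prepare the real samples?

Start by finding out how much of that protein was inside. Beads also collect surface proteins whose biotin survived MesNa, so a good yield does not establish uptake.

Prepare unlabeled cells and three labeled samples: unstripped, stripped without warming, and stripped after warming. Fix, permeabilize and stain them with fluorescent streptavidin for cytometry. Subtract the unlabeled reading and divide by the unstripped total. The never-warmed value is the residual, r, and the warmed value minus r approximates uptake, f. Cross-check r on a nonreducing blot against dilutions of unstripped lysate.

The contaminating share is r(1 − f) / [f + r(1 − f)]. A 2% residual would contribute about a tenth of the signal at 15% uptake, but half for a protein with 2% uptake.

After uptake, work at 0–4 °C, using PBS with calcium and magnesium.

1. Chill for 10 minutes.
2. Strip three times in darkness, for 10–20 minutes each, with fresh 300 mM MesNa in 50 mM Tris pH 8.6, 100 mM NaCl, 1 mM EDTA and 0.2% BSA. Watch for cell loss.
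3. Rinse, quench in darkness for 10 minutes with 5 mg/mL iodoacetamide in PBS, and wash.
4. If contamination matters, give intact cells 25–50 µg/mL free streptavidin in PBS with 1% BSA for 30 minutes.
5. Wash five times, because carryover would mask internalized biotin.
6. Lyse for 20 minutes in reductant-free RIPA, and clear at 18,000 × g for 10 minutes.
7. Dilute 1:4 in PBS with protease inhibitors, capture on streptavidin beads, and wash with detergent and high salt. Elute with 150 mM MesNa in PBS with 0.1% Triton X-100.

Process never-warmed cells identically, subtract their peak areas peptide by peptide, and distrust proteins near that background.

Support for blocking is thin and labs' results differ, so titrate until never-warmed cells match unlabeled ones while warmed cells keep their intracellular staining. Avoid judging this by denaturing blots, since hot SDS may uncover masked biotin.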